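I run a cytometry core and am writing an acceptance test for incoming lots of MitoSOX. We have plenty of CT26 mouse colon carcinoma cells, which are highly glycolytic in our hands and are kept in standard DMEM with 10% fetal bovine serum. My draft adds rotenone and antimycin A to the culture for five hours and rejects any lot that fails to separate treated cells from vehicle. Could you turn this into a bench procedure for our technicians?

Give the inhibitors in glucose-free medium. In ordinary DMEM, glycolytic cancer cells may show almost no MitoSOX increase after five hours, even at high doses, and you could reject good dye. Combining the inhibitors with glucose withdrawal can produce a strong signal that neither produces separately. Glucose may support antioxidant defenses through NADPH, but that explanation is unproven.

1. Keep the cells in their normal medium until treatment.
2. Make up glucose-free DMEM with the usual glutamine and cystine. Use dialyzed serum as a precaution, since 10% ordinary serum contributes roughly 0.5 mM glucose.
3. Add 0.5 µM rotenone and 100 µM antimycin A, and prepare a matched vehicle medium. During setup, also try 1–10 µM antimycin and adopt the lowest dose that works.
4. Aspirate the growth medium, rinse twice with warm PBS, and apply the treatment.
5. Incubate for 4–6 hours, settling on the shortest time that separates the populations clearly.
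6. Load with 5 µM MitoSOX for 30 minutes, preferably without glucose, which rules out standard HBSS. Reduce the dye if staining is not mitochondrial.
7. Wash, add a spectrally compatible viability dye, and promptly record the live-cell median.

Validate this with a trusted dye lot before using it to judge others. The evidence is narrow and findings elsewhere are inconsistent, so run four conditions: vehicle with glucose, inhibitors with glucose, vehicle without glucose, and inhibitors without glucose. These will show whether your CT26 cells need withdrawal and how large a shift to require.

Watch survival as well. Cells with abundant SLC7A11 can die by disulfidptosis within 4–6 hours of losing glucose and may need less time. Death itself does not demonstrate superoxide production. To confirm specificity, overexpress SOD2, which should remove most of the induced fluorescence.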